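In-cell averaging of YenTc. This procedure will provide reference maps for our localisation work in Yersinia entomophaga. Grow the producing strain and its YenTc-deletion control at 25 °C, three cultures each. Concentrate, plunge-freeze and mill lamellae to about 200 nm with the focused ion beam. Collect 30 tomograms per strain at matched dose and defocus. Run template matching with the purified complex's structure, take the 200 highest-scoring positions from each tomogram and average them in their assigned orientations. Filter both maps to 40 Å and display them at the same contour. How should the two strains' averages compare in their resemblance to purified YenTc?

Follow the particles from culture to map. Any released YenTc is largely left in the supernatant, milling removes most of each cell, and some imaged cells may not be producers. A producer tomogram could therefore hold far fewer than 200 complexes, while a deletion tomogram holds none. Your procedure nevertheless takes 200 positions from each, giving 6,000 per strain.

In the deletion strain, those positions are noise, ribosomes and membrane fragments, chosen and rotated specifically to match the template. Averaging cancels their unrelated features and reinforces the template-like ones. With so many positions and orientations searched, this bias is large enough to rebuild the reference. Filtering to 40 Å won't remove it, because the overall shape drives the matching. Matched imaging and contours just give both strains the same bias.

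Expect both averages to resemble purified YenTc, possibly very closely. The producer's may be stronger if real particles are plentiful, but resemblance alone cannot validate either as a reference map. Use the deletion scores to set a false-positive threshold, let the number of picks vary, and check for an excess in the producer. Then classify and refine against a featureless reference, or omit a domain from the search template and confirm that it reappears only in the producer's average.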